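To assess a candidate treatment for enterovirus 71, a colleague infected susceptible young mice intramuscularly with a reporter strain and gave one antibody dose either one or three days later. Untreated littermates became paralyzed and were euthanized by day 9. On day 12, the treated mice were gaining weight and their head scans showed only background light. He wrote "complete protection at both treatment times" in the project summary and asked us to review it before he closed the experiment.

The last observation came only nine to eleven days after dosing. Neurotropic virus held down by antibody can rebound at two to three weeks, even in immunocompetent animals. Delay and protection both predict healthy mice on day 12, so the summary should say only that they were well on that day.

The main correction is to keep the animals under observation for several months, since deaths can come more than two months after infection. A healthy third week would not settle the matter.

During that time, he should scan each injected limb and spine as well as the head. Virus may persist peripherally behind a clear brain image, and new or increasing brain signal can give days of warning. He should also measure antibody half-life and plot the remaining fraction, 0.5^(days since dosing/half-life), beside the scans. Rebound can begin with a third to a half still present.

The treatment days need separate survival curves, with imaging to establish that they bracket entry into the nervous system. Earlier dosing usually works better against this virus, but he should test that, remembering that small groups can differ widely by chance.

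The next cohort needs two more arms. Treated mice without adaptive immunity will show the delay that antibody provides unaided, and matching rebound in intact mice would suggest that host control failed. An equally neutralizing, Fc-disabled antibody will reveal dependence on effector functions that neutralization assays miss.

Finally, he should run quantitative RT-PCR on survivors' tissues. Scans can overlook burdens under about 10,000 transcripts per microgram of brain RNA, and viral RNA can linger for months.

These timings come largely from lyssaviruses and labs disagree, so he must check them in his model. Repeated doses or vaccination could change the picture, and nothing here supports delaying human prophylaxis.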